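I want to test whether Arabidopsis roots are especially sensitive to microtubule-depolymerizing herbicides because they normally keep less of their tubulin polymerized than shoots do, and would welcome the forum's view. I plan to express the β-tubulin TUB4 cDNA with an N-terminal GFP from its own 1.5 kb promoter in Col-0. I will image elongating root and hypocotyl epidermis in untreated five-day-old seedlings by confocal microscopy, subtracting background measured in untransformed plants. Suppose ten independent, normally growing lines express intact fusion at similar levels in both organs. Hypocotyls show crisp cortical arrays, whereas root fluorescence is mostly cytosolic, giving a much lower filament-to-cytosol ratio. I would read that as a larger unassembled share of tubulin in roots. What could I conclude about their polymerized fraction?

The design answers several obvious objections. Ten independent lines make insertion effects implausible, intact fusion excludes free GFP as the diffuse signal, and similar expression argues against simple overproduction in roots. Untransformed plants account for autofluorescence.

The inference, however, requires GFP-TUB4 to enter microtubules equally well, relative to native tubulin, in both organs. None of those checks establishes this. The fusion must fold, pair with α-tubulin and compete with endogenous β-tubulins, and the isotype mixture and supply of partners can differ between roots and hypocotyls. A full-length fusion that assembles poorly in roots would give diffuse fluorescence over an entirely normal, largely unlabelled array. Normal growth does not exclude this, because native tubulin could be doing the work. Indeed, elongating root cells depend on well-developed transverse cortical arrays, so mostly cytosolic signal in healthy roots gives reason to suspect the label.

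Cell geometry adds a second bias. Highly vacuolated hypocotyl cells have a thin layer of cortical cytoplasm, whereas younger root cells can place more cytoplasm within the optical section. That could lower filament contrast at an identical polymerized fraction. Both effects would recur in all ten lines and mimic the predicted result.

The images would thus show that this fusion labels root arrays poorly, leaving the polymerized fraction of native tubulin, and its role in herbicide sensitivity, undetermined. I recommend basing the comparison on endogenous tubulin instead, by immunoblotting soluble and polymer fractions from untransformed roots and hypocotyls in a buffer that preserves microtubules without driving assembly. Include oryzalin- and taxol-pretreated samples of each organ to establish that the fractionation detects shifts in both.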